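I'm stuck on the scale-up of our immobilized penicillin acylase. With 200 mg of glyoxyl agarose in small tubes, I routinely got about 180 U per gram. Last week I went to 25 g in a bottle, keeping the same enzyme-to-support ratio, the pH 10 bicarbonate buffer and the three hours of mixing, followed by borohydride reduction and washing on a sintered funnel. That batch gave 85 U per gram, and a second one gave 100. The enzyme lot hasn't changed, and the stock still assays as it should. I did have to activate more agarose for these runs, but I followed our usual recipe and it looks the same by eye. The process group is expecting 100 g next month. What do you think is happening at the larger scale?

My first suspect is the newly activated agarose, since it changed along with the scale. Too few aldehydes, from old glycidol or periodate or poor mixing during activation, would be invisible. Next come poor mixing or pH drift during coupling, then damage during a larger, slower reduction and wash.

Run your 200 mg procedure on the new support, alongside old support if any remains. A low result points to the support, while 180 U/g points to the bottle process. Also assay supernatant and whole suspension during a bottle run, then the beads before and after reduction. Activity left in solution means poor binding, while a fall in total activity locates the damage.

If the support is at fault, activate more with fresh reagents, keep the glycidol step cool, and measure periodate consumption against your usual value.

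For coupling losses, use about 10 mL of liquid per gram, stir overhead because stir bars grind agarose, and confirm pH 10 after adding everything. Including 100 mM phenylacetic acid and 25% glycerol protects this enzyme. For reduction losses, add fresh borohydride gradually to 1 mg/mL, keep it cool and vented for 30 minutes, then wash promptly to neutrality.

Drain samples identically before weighing, as a wetter cake lowers U/g. Prove the fix at 25 g, then make four such batches if time is short.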